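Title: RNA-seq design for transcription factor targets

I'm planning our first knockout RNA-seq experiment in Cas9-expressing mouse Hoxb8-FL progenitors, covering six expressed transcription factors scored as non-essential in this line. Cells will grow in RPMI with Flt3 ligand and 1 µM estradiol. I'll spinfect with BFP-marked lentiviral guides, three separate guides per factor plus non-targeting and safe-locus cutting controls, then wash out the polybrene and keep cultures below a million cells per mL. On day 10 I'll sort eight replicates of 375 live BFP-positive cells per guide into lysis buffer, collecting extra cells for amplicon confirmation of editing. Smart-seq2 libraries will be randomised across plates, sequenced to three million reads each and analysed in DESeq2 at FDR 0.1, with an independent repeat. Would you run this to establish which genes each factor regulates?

Let's start with how much material we have. At roughly 5 to 10 pg of RNA per cell, 375 cells give 2 to 4 ng, which is comfortable for Smart-seq2. Three million reads give a transcript at ten counts per million about thirty reads per library, so depth is reasonable. Estradiol at 1 µM should keep Hoxb8 active with routine feeding, and the density limit guards against exhausting the medium. Cutting toxicity and off-target effects are covered by the safe-locus controls and three separate guides.

Now we can put the clocks side by side. Guide expression and editing take roughly one to three days. These progenitors double perhaps every 12 to 24 hours, so even a stable protein is diluted quickly, and most transcription factors also degrade within hours. We would expect substantial protein loss around days three to four, with most immediate target transcripts responding within hours of that. Harvesting on day 10 leaves about six further days, or six to twelve divisions, for other things to happen.

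That is enough time for targets that are themselves regulators to change their own targets, for related factors to compensate, and for these multipotent cells to shift their lineage priming. Being non-essential makes wholesale dropout less likely, but it only tells us that the cells keep growing, and they could do so in a different state. Neither BFP sorting nor amplicon sequencing would reveal that shift. All three guides and the independent repeat could agree, because the downstream changes would be real consequences of the knockout. We would risk listing the markers of an adapted population while missing early targets that had recovered, although findings on such recovery differ between labs.

I would make one change before running this: move the main harvest to about day four, collecting your planned amplicon samples at that sort. I am fairly confident that day 10 risks obscuring the regulation you want to map, though less sure of the best day for each factor. The earlier harvest should enrich for immediate targets without proving direct binding.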